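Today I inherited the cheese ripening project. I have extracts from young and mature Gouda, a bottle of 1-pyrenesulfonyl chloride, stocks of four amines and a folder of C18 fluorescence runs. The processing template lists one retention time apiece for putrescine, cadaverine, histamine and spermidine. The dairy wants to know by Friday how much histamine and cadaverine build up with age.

A quick pass through that template could miss much of the histamine signal and credit some to cadaverine. The linear amines give one peak each, but histamine can give three well-spaced peaks even when labelling is complete. They all show excimer fluorescence and have the same doubly labelled mass. Calibrating on just one works only if its share stays constant, which I cannot assume.

I will first label histamine by itself at several levels and compare whole traces with a reagent blank. Candidates must grow with the amount added and emit near 486 nm. If the mass spectrometer is free, I will look for m/z 640, since a missing label would give about 376. Evidence for the pattern is limited, so my own standard decides the count.

Next I will overlay cadaverine alone. Histamine's last peak may sit just behind it, and I need a resolution of at least 1.5 there. Then I can add up histamine's areas in every standard and cheese. Before reporting, I will compare slopes in spiked cheese and pure standards, use standard addition if they differ, and check recovery with separate spikes.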